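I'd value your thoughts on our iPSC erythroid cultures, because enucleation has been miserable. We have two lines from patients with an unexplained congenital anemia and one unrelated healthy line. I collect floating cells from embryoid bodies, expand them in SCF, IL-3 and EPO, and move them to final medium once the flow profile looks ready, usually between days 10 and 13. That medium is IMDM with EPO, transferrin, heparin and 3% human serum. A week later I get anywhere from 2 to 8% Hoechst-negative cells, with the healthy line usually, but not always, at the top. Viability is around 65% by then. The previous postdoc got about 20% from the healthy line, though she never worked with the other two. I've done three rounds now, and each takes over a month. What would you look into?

I'd suspect the final medium first, especially the serum, since even your healthy line is underperforming and viability is low. In order, I'd check these:

1. Serum lots vary, and iron may be limiting. Compare your reagents with the postdoc's, then try 5 to 10% AB serum or plasma, 500 µg/mL holo-transferrin, 3 U/mL EPO and 10 µg/mL insulin, which you didn't list.
2. Cells may be switching at different stages. Fix a criterion, such as over 80% CD235a and CD71 double positive, confirm by cytospin, and wash out SCF and IL-3.
3. Crowding may be killing them. Stay near one million per mL and feed every two days.
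4. The line may have drifted. Test for mycoplasma now, and if nothing else helps, thaw an early vial and check its karyotype.

To save months, split one healthy culture across current medium, a new serum lot and the enriched recipe, each at two switch dates. Count CD235a-positive, Hoechst-negative cells on days 4, 7 and 10, making sure your scatter gate includes small reticulocytes. Freeze spare expanding cells so repeats skip the embryoid bodies.

The patient lines could have a real defect, but you can't tell until the control is reproducible. Then add two more healthy lines. Meanwhile, check patient cytospins for binuclearity and chromatin bridges, which would suggest dyserythropoietic anemia.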